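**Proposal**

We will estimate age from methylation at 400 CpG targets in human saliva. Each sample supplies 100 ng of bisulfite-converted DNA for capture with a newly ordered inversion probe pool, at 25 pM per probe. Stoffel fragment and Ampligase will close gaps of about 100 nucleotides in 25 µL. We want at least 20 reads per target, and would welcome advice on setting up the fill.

**Review**

The open choice includes how much reactant to supply, and the tempting answer is plenty. But where a reaction has competing outcomes or inhibitors, useful output can crest and then decline. Chemists who stop glutaraldehyde cross-linking with lysine hydrochloride see coloured product form more slowly with a large excess, probably owing to the accompanying salt.

Your reactant is dNTP, and your useful output is circles holding genomic sequence. Setting the concentration by the polymerase's Km could fill the library with empty or chimeric products, and you might blame the saliva. With these enzymes, 500 nM can almost abolish inserts, although the mechanism is unproven and other groups succeed with more.

Please specify 5–50 nM dNTPs and a 16-hour fill at 50 °C as the starting conditions. Even 5 nM supplies 125 fmol, against a demand of about 2 fmol. Verify the choice by sequencing the whole panel at 5, 50 and 500 nM, each at 50 and 53 °C. Select on insert fraction and then target coverage, since empty circles inflate library concentration. The age model should also be designed to work if only about half the targets prove usable.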